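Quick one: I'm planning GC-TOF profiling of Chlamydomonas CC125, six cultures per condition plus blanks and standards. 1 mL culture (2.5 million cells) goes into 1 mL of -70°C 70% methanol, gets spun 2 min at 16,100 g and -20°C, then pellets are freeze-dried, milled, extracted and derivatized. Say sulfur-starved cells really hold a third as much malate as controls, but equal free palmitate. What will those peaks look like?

The first place malate could go missing is the quench. Mixing gives about 35% methanol at roughly -10 to -20°C, and anything leaking out is discarded with the supernatant, whereas palmitate stays with the membranes. However, CC125 has a cell wall, and the exposure is cold, dilute and brief. A shared fractional loss also cancels: losing 30% from both groups leaves the ratio at one third. Erasing the difference would require starved cells to retain three times the fraction that controls do, which is unlikely here.

Both compounds survive freeze-drying, and extraction and silylation should recover similar fractions from both sets of small pellets. Palmitate could be gained from lipid hydrolysis, particularly as starved cells accumulate triacylglycerol, but cold handling and dry milling give lipases little opportunity, and ordinary silylation does not appreciably release esterified fatty acids.

Palmitate also comes from plastics and reagents. That background can be noticeable with so little biomass, but adding the same amount to two equal pools leaves them equal. Blanks carried through the whole procedure will show how much of the peak is cellular.

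Expect the malate peak (the 3TMS derivative) in starved samples to be about a third of the control peak, and the later palmitate peak (the TMS ester) to be about equal in both. Compare blank-subtracted signals per cell, since you are harvesting equal cell numbers and starvation can shift the total signal.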